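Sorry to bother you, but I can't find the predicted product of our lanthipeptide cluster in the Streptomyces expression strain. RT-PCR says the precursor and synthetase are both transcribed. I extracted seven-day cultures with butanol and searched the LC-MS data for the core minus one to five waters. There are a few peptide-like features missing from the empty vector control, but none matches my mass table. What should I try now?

My best bet is that those extra features are your product, with a different N-terminus from the one you predicted. Heterologous hosts often trim leaders with their own proteases, leaving a few residues attached, so a table based on the core alone misses them.

Start with the data you have. Confirm each feature's charge and calculate its neutral monoisotopic mass, then compare it with every N-terminal truncation of the full precursor, allowing each plausible number of dehydrations. Features separated by residue masses that match your leader are strong evidence. Next, run MS/MS on the strongest two or three. Rings fragment poorly, but a short stretch of leader or tail can establish the connection.

If that fails, consider additional modifications. Check the cluster for tailoring enzymes and allow for oxidation (+15.995 Da), acetylation (+42.011), reduction of a dehydro residue (+2.016), oxidative decarboxylation (a loss of 46.005) and hexose (+162.053). Cyclization itself doesn't change the mass.

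The other possibility is that your sampling misses the main product, since butanol recovers polar or leader-bearing peptides poorly and seven days allows considerable degradation. Sample on days two, three, five and seven, using two liquid media and an agar medium. Capture the supernatant on C18 or HP-20, extract the mycelium separately with methanol, and search charge states from 2+ to about 8+. MALDI directly on colony material is a quick additional screen.

The decisive control is the same construct with only the precursor gene deleted, since features that persist cannot be your product. If nothing depends on the precursor, remember that transcription doesn't guarantee active protein, and check that the construct includes any required transporter and protease. My fallback would be to coexpress a His-tagged precursor with the synthetase in E. coli and remove the leader in vitro, which gives you a defined mass to find.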